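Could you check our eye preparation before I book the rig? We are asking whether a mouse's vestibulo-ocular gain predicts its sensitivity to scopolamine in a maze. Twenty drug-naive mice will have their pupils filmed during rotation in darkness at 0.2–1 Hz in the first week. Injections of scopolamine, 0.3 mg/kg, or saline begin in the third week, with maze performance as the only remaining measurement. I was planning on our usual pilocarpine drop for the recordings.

Go ahead with pilocarpine alone. It becomes unreliable when a systemic muscarinic antagonist is acting during the recording, because the sphincter receptors it needs are then blocked. That is when you would add brimonidine/timolol in all groups to reduce the opposing adrenergic drive. Your eye recordings finish before the first injection, so those receptors will be available. Extra drops would only introduce a risk of sedation and a slowed heart, and sedation could lower the gain you want as a predictor.

1. Apply your normal pilocarpine dose to the recorded eye and wick away the excess.
2. Wait the same interval for each mouse, then confirm with the lights off that the whole pupil edge is visible.
3. Log pupil diameter and account for it in the calibration.
4. Divide eye amplitude by table amplitude to obtain gain at each frequency, keeping the test order and timing consistent.

You can then ask whether the maze difference between scopolamine and saline depends on that earlier gain.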